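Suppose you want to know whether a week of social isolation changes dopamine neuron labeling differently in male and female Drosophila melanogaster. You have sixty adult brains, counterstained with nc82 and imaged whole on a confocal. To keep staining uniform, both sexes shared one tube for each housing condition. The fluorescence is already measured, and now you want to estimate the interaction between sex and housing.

That estimate depends on sexing each brain correctly, because wrong labels blur the interaction. You might reach for the DA1 glomerulus, but the protocerebrum carries stronger evidence, so look there first. Males have an expanded ring around the mushroom body peduncle, a thicker arch above the central complex, a larger lateral junction where those meet, and a larger pars intercerebralis region at the dorsal midline. You can see these in raw slices. Learn them on known brains at matching depths, then test yourself blind on fresh ones. With good staining, expect almost no mistakes.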